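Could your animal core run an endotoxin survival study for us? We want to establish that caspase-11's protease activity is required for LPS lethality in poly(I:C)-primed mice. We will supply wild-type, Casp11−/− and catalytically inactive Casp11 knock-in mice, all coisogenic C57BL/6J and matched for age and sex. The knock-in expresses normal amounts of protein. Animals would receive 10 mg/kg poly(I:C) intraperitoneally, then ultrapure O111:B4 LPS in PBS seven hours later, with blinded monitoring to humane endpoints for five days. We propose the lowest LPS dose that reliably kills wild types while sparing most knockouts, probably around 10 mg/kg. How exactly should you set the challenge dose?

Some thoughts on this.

After poly(I:C) priming, I would expect wild types to succumb through caspase-11 and knockouts to be largely protected. The way that could fail is through TLR4, which all three strains retain. Poly(I:C) induces interferons that can also sensitize mice to cytokine-driven shock, so an excessive challenge might kill every genotype and make the protease look dispensable. Your rule already guards against this by requiring that most knockouts survive, provided 10 mg/kg is treated as an estimate, since potency varies with LPS lot and colony.

Could the knock-in be protected for the wrong reason? Normal protein levels argue against an accidental null, and the coisogenic background removes concern about linked passenger mutations. Ultrapure LPS makes contaminating agonists a minor issue. A barely lethal dose could make a partial defect resemble full protection, but choosing one that reliably kills wild types reduces that risk, and the concurrent knockouts show what complete loss looks like. I see nothing here that calls for a different design.

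To find the dose, we would run a small staged pilot under the approved animal protocol, with about five wild types and five knockouts per level. We would start at 10 mg/kg intraperitoneally, seven hours after priming, then step down roughly twofold while all wild types reach the humane endpoint, or up if too many survive. Priming may put the useful dose well below your estimate. Knock-ins would stay out of the pilot so that their outcome cannot influence the choice.

I am fairly confident that you can proceed as proposed. We would fix the lowest dose that brings about 90% or more of wild types to endpoint while sparing most knockouts, then run all three genotypes together, blinded, with the same reagent lots. Knock-in survival resembling that of the knockouts would support a requirement for protease activity in this model.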